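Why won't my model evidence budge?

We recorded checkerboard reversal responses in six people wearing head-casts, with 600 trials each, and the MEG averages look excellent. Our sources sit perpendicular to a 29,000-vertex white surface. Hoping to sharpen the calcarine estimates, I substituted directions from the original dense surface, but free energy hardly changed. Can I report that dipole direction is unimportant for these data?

That conclusion would mistake an undetectably small change for an unimportant parameter. Dense or locally averaged white normals lie about 10° from decimated ones, while MEG only registers errors from around 15°.

Try white-to-pial link vectors, which lie about 25° away and usually improve fit. Take the pial vertices with the same original indices as your retained white vertices, calculate pial minus white, and normalize. Regenerate the lead fields and reinvert the same averages. This has had little validation, so judge each person separately, counting a free energy increase above 3 as improvement.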